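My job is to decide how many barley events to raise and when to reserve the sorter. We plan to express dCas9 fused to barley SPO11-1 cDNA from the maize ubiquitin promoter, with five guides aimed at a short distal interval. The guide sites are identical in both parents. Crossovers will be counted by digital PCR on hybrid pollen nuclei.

Guide mismatches in one parent would be the usual concern, but the sites are identical.

What my numbers really assume is that a gene still works once its introns are gone. Introns can support expression and allow alternative transcripts. If a design loses something essential with them, every replicate inherits the defect, and raising more buys nothing.

In rice, the cDNA fusion can fail to restore mutant fertility where the genomic one succeeds, perhaps for those reasons. Our insert takes the same shortcut, so a bench of negative events could persuade us that barley resists targeting. That's only a suspicion, since this is another species and findings differ among labs.

I'll therefore schedule a function test first. We'll build the intron-containing fusion, obtain a spo11-1 heterozygote, and compare genomic, cDNA and dCas9-only constructs in its homozygous mutant offspring. A usable version should restore seed set and stay intact in anthers. Only then will I raise hybrid events, provisionally about a hundred, since good expressers may be rare.

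Each sorter booking must cover the test hybrid, a wild-type hybrid and mixed parental pollen, whose false recombinants may rival the real signal and must be subtracted from both.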